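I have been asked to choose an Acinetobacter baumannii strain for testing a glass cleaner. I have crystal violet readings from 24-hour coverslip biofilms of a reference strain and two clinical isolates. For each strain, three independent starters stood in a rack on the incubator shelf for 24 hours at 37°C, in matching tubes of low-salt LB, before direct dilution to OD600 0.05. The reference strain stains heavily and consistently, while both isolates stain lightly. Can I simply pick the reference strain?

Before choosing among strains, I should ask whether the thin films reflect handling. That happens when starters are shaken, because those cells make much less biofilm on glass at 24 hours, and dilution to a common OD does not erase the difference. Had the isolates come off a shaker, I would regrow them without agitation before judging them.

These starters all stood on a shelf, however. They shared their age, medium and type of tube, and they went directly into the assay. There was no shaken step to carry over, so I can read the results at face value. Yield varies widely among strains, and a reference strain can well outperform clinical isolates.

I will pick the reference strain and keep the existing protocol. I will run treated, untreated and sterile coverslips together, subtract the blank, and calculate percent removal as 100 × (1 − treated/untreated) for each independent culture. My report will describe the outcome as a loss of stained biomass, since crystal violet cannot tell me whether the remaining cells are alive.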